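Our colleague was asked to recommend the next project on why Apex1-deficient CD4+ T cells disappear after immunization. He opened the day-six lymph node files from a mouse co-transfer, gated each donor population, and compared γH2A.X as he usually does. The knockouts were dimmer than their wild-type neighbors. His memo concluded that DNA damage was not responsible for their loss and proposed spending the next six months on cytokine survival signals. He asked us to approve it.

The memo should wait, because dim knockouts are what failed repair would be expected to look like here. Normal T cells responding to antigen are strongly γH2A.X-positive, owing to kinase signaling at breaks and stressed forks. Cells lacking Apex1 can be loaded with abasic sites and still give little signal. Missing incision, slower cycling and selective death could each contribute, and their shares remain unresolved.

The decisive addition is a direct lesion measurement. He should sort both genotypes by division number on day four or five and assay their DNA with an aldehyde-reactive probe, looking especially beyond the second division. Around day five, he should stain for cleaved caspase-3 and annexin V. If lesions and apoptosis are both elevated, repair failure remains the leading explanation. He can then test it by re-expression, where full-length Apex1 should rescue and endonuclease-dead Apex1 should fail.

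Evidence for the lower staining is limited, and labs disagree, so he should also confirm it mouse by mouse and examine matched division and DNA-content gates. We can choose the project after that.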